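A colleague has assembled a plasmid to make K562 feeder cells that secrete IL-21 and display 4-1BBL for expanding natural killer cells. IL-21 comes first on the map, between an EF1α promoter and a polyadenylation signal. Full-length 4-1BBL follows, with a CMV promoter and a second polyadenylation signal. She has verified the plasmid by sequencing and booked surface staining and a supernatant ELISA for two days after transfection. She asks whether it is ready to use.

It is ready, and she should transfect as planned.

A cytokine lying ahead of a TNF-family ligand deserves a second look when a 2A peptide joins them in one reading frame. There, the downstream type II protein can almost vanish from the surface even though the cytokine is secreted well, so the default is to lead with the ligand. The mechanism is unsettled, but the concern is about two proteins made in succession by the same ribosome.

In her plasmid, each gene has its own promoter and polyadenylation signal. The ligand is translated from its own message, beginning at its own start codon, with no secreted protein made ahead of it. Its second position on the map therefore gives no reason to reclone.

Her routine checks are appropriate, since any two-cassette vector can express its genes unevenly. She should stain intact cells, exclude dead ones and set the gate using mock-transfected K562 cells, then read IL-21 against a standard curve. If both products are present at useful levels, she can begin the expansion cultures.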